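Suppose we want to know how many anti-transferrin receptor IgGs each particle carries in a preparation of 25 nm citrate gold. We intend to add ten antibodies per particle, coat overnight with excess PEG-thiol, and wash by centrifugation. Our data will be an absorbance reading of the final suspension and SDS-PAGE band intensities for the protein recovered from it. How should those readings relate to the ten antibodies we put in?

The absorbance comes from gold. In a 1 cm cell, a sample of V liters contains P = A₄₅₀ × V / (1.1 × 10⁹) moles of particles, whether or not they carry antibody.

The band comes from protein that survives finishing. Strip that sample with DTT, heat in SDS at 95 °C for 15 minutes, pellet the gold, and run the supernatant against unmodified and PEGylated standards to obtain B moles.

Loading is therefore N = B/P = 10f, where f is the fraction retained. Quoting the input assumes f = 1. Yet unmodified antibody can leave a blank lane after backfill and washing, meaning that N is below the faintest visible standard divided by P. With a sulfur-terminated PEG linker, probably held by a gold-sulfur bond, f is about one half and N about five.

Since retention differs between labs, and a band does not show function, also compare your finished particles with antibody-free ones on a receptor dot blot. If adsorbed antibody binds well, keep it and report B/P. If not, couple the IgG to the linker OPSS-PEG-SVA before adding gold, and count that batch.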